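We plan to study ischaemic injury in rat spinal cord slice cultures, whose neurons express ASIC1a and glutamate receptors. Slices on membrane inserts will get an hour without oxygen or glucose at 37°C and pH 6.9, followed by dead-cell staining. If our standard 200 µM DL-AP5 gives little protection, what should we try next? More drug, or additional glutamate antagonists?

Both options assume that a blocker only subtracts. If it also drives a process with the opposite effect, the two can cancel, and escalating may make things worse. High-dose ivermectin, used to silence engineered neurons in mice, promotes waking on its own, so it could conceal the sleepiness caused by silencing wake-promoting cells.

For you, the opposing process could be injury through the acid-sensing channel ASIC1a, making NMDA receptors look irrelevant. L-AP5, half of your drug, potentiates that channel in mild acid, as does glutamate. In mouse neuronal cultures, even a cocktail of clean antagonists can raise glutamate during deprivation and increase ASIC-dependent death. Whether either effect hides protection in spinal slices is only a suspicion.

To find out, switch to 50 µM pure D-AP5 and run four groups: vehicle, D-AP5, the ASIC1a inhibitor psalmotoxin-1 at 100 ng/mL, and both drugs. Match pH within 0.02 units and measure medium glutamate. If D-AP5 helps only when ASIC1a is inhibited, that suggests a hidden NMDA receptor contribution.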